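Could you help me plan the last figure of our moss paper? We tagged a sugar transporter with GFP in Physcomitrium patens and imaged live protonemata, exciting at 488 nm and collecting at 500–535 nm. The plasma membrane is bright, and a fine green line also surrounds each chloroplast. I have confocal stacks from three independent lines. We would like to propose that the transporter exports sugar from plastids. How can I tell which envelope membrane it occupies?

First find out whether that line is GFP. At your settings, chloroplast autofluorescence can form a green outline, even though chlorophyll emits mainly red light.

Grow untagged moss alongside your lines and image it with identical power, gain and display settings. Any outlines there are background.

The deciding measurement is fluorescence lifetime in the green channel. Within tagged cells, compare the outline with the plasma membrane and the chloroplast interior. GFP typically has a lifetime of 2–3 ns and chloroplast background is usually shorter-lived, but use your own reference values. If you lack the hardware, unmix emission spectra using GFP and untagged chloroplasts as references.

Then scan excitation and emission for the best contrast between GFP and background, and reimage. Treat an outline as autofluorescence if it lacks GFP's lifetime or vanishes while the plasma membrane stays bright. Evidence for this artifact is limited, so its strength in moss needs measuring.

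Move to immunogold labeling only if the outline proves to be GFP. For now, report the plasma membrane location and leave out plastid export.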